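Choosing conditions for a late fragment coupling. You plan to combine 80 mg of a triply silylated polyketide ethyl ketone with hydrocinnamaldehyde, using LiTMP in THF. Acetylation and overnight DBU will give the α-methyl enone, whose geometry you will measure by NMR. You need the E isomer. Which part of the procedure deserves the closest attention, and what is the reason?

Watch the internal temperature during enolization, starting at −78 °C and warming only to −50 °C. This gives excellent E selectivity, whereas exceeding −30 °C gives roughly 3:1 E/Z even after DBU. The advice rests on observation of a few examples, and the underlying cause is unknown. Recooling and additional DBU are not established rescues. Check your fragment by taking two small portions through elimination, varying only whether the enolate stays cold or passes −30 °C. If crude NMR shows more Z from the warmer portion, always use the cold schedule.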